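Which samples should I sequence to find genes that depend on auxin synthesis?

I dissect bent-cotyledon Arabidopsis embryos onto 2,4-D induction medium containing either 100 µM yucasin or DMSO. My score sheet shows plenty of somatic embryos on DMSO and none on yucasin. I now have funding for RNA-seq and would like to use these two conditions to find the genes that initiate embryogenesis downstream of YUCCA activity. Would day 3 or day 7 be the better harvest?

Repeat the culture with one day on inhibitor-free medium before yucasin, and confirm that the explants survive before you sequence anything. Freshly dissected embryos can all die when plated straight onto yucasin. Dead tissue makes no embryos, so your zero is inconclusive, and your gene list could mostly describe dying cells. Healthy DMSO plates cannot exclude this, because they never met the inhibitor.

1. On day 0, plate every embryo on solid B5 with 2% sucrose and 4.5 µM 2,4-D, without yucasin.
2. On day 1, move them to the same medium with yucasin or matched 0.1% DMSO. Transfer both groups so that handling is equal.
3. Try 50, 100 and 150 µM, and choose a dose that lowers yield while leaving explants alive.
4. Record growth, bleaching and arrest throughout, separately from yield.
5. On day 14, transfer to half-strength MS with 1% sucrose and no 2,4-D. Count embryos a week later.
6. Check specificity with L-kynurenine and with IAA add-back, titrating both for your 2,4-D cultures.

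To choose harvest days, image a WOX2 reporter on days 5–9. Weak cotyledon signal normally appears on days 6–7 and strengthens a day or two later. In precultured explants on 150 µM yucasin, expect it to appear and then fade. I would therefore sample both at its appearance and about two days afterward. That pattern points to a role in maintaining embryo identity, so you may need to reframe your question. It does not exclude a role in initiation, since residual synthesis or auxin made on the first day could contribute.

The lethality is one laboratory's observation, and its mechanism is unknown. You can check it by adding a directly plated group to your repeat and comparing survival.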